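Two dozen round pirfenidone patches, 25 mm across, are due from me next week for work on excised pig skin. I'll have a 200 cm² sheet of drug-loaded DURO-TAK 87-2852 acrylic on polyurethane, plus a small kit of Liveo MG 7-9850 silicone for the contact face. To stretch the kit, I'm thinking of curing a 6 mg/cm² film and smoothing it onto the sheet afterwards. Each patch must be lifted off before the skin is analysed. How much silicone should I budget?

This silicone's hold on pirfenidone acrylic depends on where it cures and how thick it is. A film made elsewhere and smoothed on stays behind at peeling, which would put adhesive into my skin samples. It has to go on as a liquid and set on the sheet. Even then, 6 mg/cm² won't do, because my 80 °C cure needs more than 10.

I'll choose 18 mg/cm². Over 200 cm² that makes 3.6 g, so I'll mix 2.5 g of each part to allow for losses. I needn't worry about picking the upper end, as pirfenidone release is nearly the same at 10 and 20.

First the acrylic gets an hour at 80 °C in the solvent-rated oven. Once it's cool, I'll mix and degas the silicone and draw it down within half an hour, using coated and plain punches of equal area to check the weight. Then it goes back in at 80 °C for 20 minutes and gets a low-density polyethylene liner. When edge strips come off my glove whole, I'll punch the two dozen.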